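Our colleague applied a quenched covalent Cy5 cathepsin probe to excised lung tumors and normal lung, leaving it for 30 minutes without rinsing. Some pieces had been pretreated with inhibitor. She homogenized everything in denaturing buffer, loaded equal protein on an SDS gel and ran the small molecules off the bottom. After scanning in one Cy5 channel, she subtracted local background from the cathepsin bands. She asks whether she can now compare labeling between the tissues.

Her analysis is appropriate. Unreacted quenched probe causes trouble when it shares pixels with activated probe, as it does in images of unwashed tissue. Its residual glow can then pass for activation, and if its spectrum differs, it should be measured on nonactivating tissue and unmixed separately.

Although these pieces were never rinsed, electrophoresis removed the free probe before any light was measured. The fluorescence in the cathepsin bands comes from probe that reacted and became covalently attached to protein. An intact reference would have nothing to account for, so one channel with local background subtraction is sufficient.

She should go ahead with ordinary densitometry. After confirming that no band is saturated, she can integrate the same molecular weight range in each lane, normalize to a total protein stain and compare tumor with normal lung from the same animal. The inhibitor lanes will show which bands depend on enzyme activity. She can report the result as relative cathepsin labeling after 30 minutes.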